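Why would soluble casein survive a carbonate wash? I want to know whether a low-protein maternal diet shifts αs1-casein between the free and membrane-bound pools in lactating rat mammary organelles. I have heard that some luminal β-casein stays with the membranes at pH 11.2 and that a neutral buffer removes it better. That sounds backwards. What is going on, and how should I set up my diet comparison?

The effect is real, but its cause is unsettled. In these organelles a little β-casein survives carbonate even with saponin, DTT and 1 M KCl, and it can pellet or float with membranes. The neutral buffer might break up casein micelles, or its Tween 20 might open vesicles further or remove loosely attached protein.

Whatever the reason, leftover contents would count toward your bound pool, so a dietary change in casein load could look like altered binding.

Use the whole recipe: 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. Give 100 µg of protein 30 minutes in 250 µl at 4°C with protease inhibitors. Don't increase the Tween, because re-extraction at 1% (w/v) removes some retained αs1-casein. Spin for an hour at 110,000 g, wash, and float the membranes in sucrose.

For each diet, blot against unpermeabilised organelles. Compare floating αs1-casein only among samples in which calnexin floats and both β-casein and protein disulfide isomerase have been released.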